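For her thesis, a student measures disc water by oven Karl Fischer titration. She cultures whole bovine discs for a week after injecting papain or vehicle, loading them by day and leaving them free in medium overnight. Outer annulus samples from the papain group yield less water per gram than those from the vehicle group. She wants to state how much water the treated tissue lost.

How can such readings arise? Treated annulus may lose water, or control annulus may swell in culture while treated tissue stays near its original level. Titration gives the same gap either way.

What separates these explanations? She should repeat the experiment with randomly assigned, identically washed day 0 discs from the same animals, then subtract their value from each cultured group's value. Only treated tissue falling below day 0 supports water loss.

Can she assume the controls swelled? No, laboratories disagree, so she must check whether vehicle exceeds day 0.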